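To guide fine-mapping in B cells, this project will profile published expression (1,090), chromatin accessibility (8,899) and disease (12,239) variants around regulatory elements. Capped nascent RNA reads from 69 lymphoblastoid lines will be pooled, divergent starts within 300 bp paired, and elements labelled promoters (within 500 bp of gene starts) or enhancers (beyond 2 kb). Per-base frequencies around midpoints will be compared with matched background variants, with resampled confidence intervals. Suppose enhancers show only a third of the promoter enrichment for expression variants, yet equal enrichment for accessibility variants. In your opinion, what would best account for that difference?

Accessibility is measured at the element itself, so a variant that disrupts factor binding can be detected about equally well at an enhancer or a promoter. Expression is a further step away. A promoter variant acts directly on its gene, whereas an enhancer variant alters one of several inputs, often partly redundant ones.

Could selecting enhancers by divergent transcription create the gap? It would have to favour enhancers with unusually little influence on genes. Transcribed enhancers tend to be the more active ones, so this selection should, if anything, narrow the difference. Both classes were also identified by the same rule, and their equal accessibility enrichment argues against the enhancers being spurious or poorly centred.

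The best explanation is that enhancer variants alter local chromatin just as readily but have smaller, more buffered effects on gene expression, so fewer reach significance and enter the published list of expression variants.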